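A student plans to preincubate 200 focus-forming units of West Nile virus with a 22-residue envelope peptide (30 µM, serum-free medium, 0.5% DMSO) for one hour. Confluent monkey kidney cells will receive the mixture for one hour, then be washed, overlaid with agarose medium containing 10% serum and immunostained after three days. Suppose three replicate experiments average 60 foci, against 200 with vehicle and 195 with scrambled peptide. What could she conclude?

Let's follow the 200 infectious units and see where 140 could go missing. In the tube, some virus may decay or stick to plastic, especially without serum. The vehicle sample suffers the same losses, and the scrambled peptide matches the composition, so neither explains the gap. The peptide might coat, disrupt or clump virions. Any of these would be a real loss of infectious units, although the count can't tell us which occurred.

Next the mixture reaches the cells, and we should ask whether it simply harms them. DMSO at 0.5% for an hour is mild, and the vehicle wells contain it too. The scrambled result argues against general peptide toxicity, though scrambling can destroy a membrane-active helix, so it isn't a perfect control. Still, to lose 70% of the foci this way, we would have to kill or disable much of a confluent monolayer in one hour. Killing on that scale should be evident under the microscope, and lasting, invisible impairment after washout is unlikely. Inspecting the monolayers and running a matched viability well would cover this.

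Then we wash, removing unbound virus and most peptide, and add serum, which tends to bind and degrade what remains. Little free peptide should be left during the three days of spread, so missing foci most plausibly represent infections that never started. The agarose keeps each successful infection local, and staining counts it in the same way in every group.

With intact monolayers, she can conclude that the peptide at 30 µM reduces West Nile virus infectivity in these cells by about 70%, in a sequence-dependent way, most likely by acting on the virion or on attachment or entry. We can't yet name the target or step, because both virus and cells met the peptide. Pretreating cells alone and adding peptide after adsorption would help locate it, and a dose series would give its potency.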